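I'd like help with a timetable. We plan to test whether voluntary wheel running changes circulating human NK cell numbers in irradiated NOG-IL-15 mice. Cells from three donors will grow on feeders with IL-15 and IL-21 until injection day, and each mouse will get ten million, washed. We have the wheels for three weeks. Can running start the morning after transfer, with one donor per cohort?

Your timetable begins at injection, but the cells' experience begins well before it, and the conditions of the previous days often shape how living material behaves. In one mouse strain, housing animals alone from just a day before they watch others learn fear weakens their own later learning. Why is unknown.

Your equivalent of that housing is the cytokine culture. Cells coming directly from it can make recipients lose weight within 24–48 hours, probably through persistent activation, and severity varies by donor. Unwell mice may run less, so you could underestimate the effect of exercise, or mistake uneven illness for donor differences in response.

Put a 2–4 day rest into the calendar before transfer, identical for all cohorts. Wash the cells, then culture them without cytokines in RPMI with 10% serum, at roughly one million per mL. This can prevent weight loss and IFN-γ release, seemingly without sacrificing engraftment. It isn't proven for every donor, so pilot all three with daily weighing, and book next-morning running once rested cells leave weights steady.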